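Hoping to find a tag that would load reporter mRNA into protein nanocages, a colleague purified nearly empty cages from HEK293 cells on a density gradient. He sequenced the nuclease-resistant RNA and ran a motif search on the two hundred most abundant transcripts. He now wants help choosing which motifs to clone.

His transcripts were chosen without seeing what cage-free cells leave at that gradient position. Cellular RNA can survive purification and nuclease without any shell, so his motifs may describe background. Before cloning, he should process equal numbers of mock and producing cells identically, ideally in triplicate, and sequence matching fractions even if the mock looks blank. He should divide cage counts per million by mock counts per million, keep transcripts enriched at least eightfold with adjusted p below 0.01, and repeat the motif search on those candidates.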